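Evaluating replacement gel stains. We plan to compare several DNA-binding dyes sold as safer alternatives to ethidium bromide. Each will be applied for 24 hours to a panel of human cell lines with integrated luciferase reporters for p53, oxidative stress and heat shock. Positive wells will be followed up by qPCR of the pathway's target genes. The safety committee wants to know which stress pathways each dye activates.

1. Pair the p53 reporter line with a matched deficient line, using pooled, verified knockout clones or dominant-negative p53. This step matters most. Intercalators that destabilize nucleosomes activate the reporter without p53, and one of them, CBL0137, also induces endogenous targets largely without it, so qPCR can confirm a wrong assignment. Nucleosome loss might set off paused polymerase directly, or the reporter might lose its silencing while a different stress factor induces the genes.

2. Test every dye in both lines. Binding DNA does not necessarily mean evicting histones, and different groups get different results, so our panel needs its own check.

3. Treat for 24 hours with vehicle and closely spaced dye concentrations. Wide steps can miss a response, as the CBL0137 reporter peak in wild-type HT1080 cells spans only about 0.5–1.5 μM.

4. Include Zeocin, starting at 500 μg/ml, and CBL0137 at 1 μM. Zeocin breaks DNA and should induce only the wild type, which validates the pair. CBL0137 shows how the lines respond to histone eviction.

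5. Measure luciferase and a few transcripts, such as CDKN1A and MDM2, in both lines, with blanks for background. If a dye clearly exceeds vehicle and background in deficient cells while Zeocin works only in wild-type cells, that readout alone is no evidence of p53 activity.

6. Record absolute increase and fold induction for each line. Basal reporter output can fall more than 500-fold after knockout, so similar folds can represent very unequal signals.

7. Follow up oxidative stress and heat shock hits in cells lacking Nrf2 or HSF1, respectively, in case those reporters are vulnerable in the same way.

8. In the committee's table, name a factor where its removal abolishes the response, and note an independent component where induction persists. For hits still awaiting that comparison, enter only which reporter and transcripts increased.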